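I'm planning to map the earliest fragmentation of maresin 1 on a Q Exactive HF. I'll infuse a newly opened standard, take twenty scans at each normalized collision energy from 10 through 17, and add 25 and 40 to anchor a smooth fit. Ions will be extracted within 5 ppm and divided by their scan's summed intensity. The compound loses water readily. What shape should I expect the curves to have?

Most people would worry about spray fluctuations during a long infusion, but dividing by each scan's total largely cancels them.

What matters more is that eight of your ten settings hug the lowest value the software allows. Being able to type a value doesn't guarantee that it produces a treatment different from its neighbours. When it doesn't, fine steps simply measure the same thing again.

Your likeliest picture is thus a horizontal run from 10 to 17, followed by a jump to 25. Any water-loss peak would stay at about the same relative height along that run. The early rise that you want would fall in the unsampled gap, and a smooth curve forced through the flat points could put its onset in the wrong place.

That prediction comes from how lipid mediators often behave on the HF: their breakdown curves are flat below roughly NCE 18. A floor on the energy applied would account for it, but the cause remains open, and easy water loss is no assurance of escaping it.

Check maresin 1 with replicate scans at 10, 18 and 20. Keep intermediate low settings only if 10 and 18 differ beyond scatter, and move upward if 20 also matches. For an edge at 18, spend your ten settings on 10, 18, 19, 20, 21, 22, 24, 27, 32 and 40. Omit 10 from the fit, and report predictions only above the edge.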